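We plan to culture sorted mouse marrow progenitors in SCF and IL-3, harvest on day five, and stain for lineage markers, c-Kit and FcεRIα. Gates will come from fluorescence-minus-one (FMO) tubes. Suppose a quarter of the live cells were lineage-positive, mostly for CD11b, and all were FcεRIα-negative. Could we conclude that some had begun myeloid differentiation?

Your control leaves reagents out entirely, and such controls can make ordinary stickiness look like specific recognition. For that to matter, something in the sample must take up the reagent indiscriminately. In marrow kept for weeks in IL-3, mast cells do so, forming a broad, dim population that an FMO mistakes for lineage-positive cells.

You are harvesting at five days, however, before that outgrowth, and your supposed FcεRIα result would agree that mast cells are absent. Early cultures without them are where an FMO is expected to suffice.

So yes, that result would support myeloid differentiation, given lineage-negative starting cells. Use your usual Fc block, gate live singlets, and set the boundary on the day-five FMO. Report the positive fraction for each independent culture, without adding heparin or isotype tubes.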